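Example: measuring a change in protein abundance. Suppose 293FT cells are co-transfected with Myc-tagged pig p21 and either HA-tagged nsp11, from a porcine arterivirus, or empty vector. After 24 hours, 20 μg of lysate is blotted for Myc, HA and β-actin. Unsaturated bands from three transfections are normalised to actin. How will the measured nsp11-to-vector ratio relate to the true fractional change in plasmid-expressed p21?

Let's start with what an actin-normalised blot was built for: soluble proteins in cultured cell lysates, with a target that extracts and is detected equally well across samples, and a reference that holds steady. We have a small, readily extracted protein in an ordinary cell line, detected through the same epitope in both arms, with unsaturated bands. Untransfected cells contribute actin but no Myc-p21, so at comparable transfection efficiency that dilution cancels in the ratio.

Does our reference hold steady? Arterivirus nsp11 is an endoribonuclease, so we might worry that it depletes actin mRNA and makes a fall in p21 look smaller. But actin protein is abundant and long-lived, and we harvest at only 24 hours. We also load equal total protein, so actin would have to change substantially as a share of that protein to mislead us. That is unlikely here. The nuclease could well reduce plasmid-derived transcripts, including that for p21, but the resulting loss of protein would be real and correctly measured.

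Next we should consider the tag. Myc could alter the turnover of p21, a short-lived, largely disordered protein whose ends influence its degradation. However, both arms carry the same construct, so a baseline effect cancels. Even if the tag changed its susceptibility to nsp11, the tagged protein is exactly what we set out to measure. That would matter only when extending the result to endogenous p21.

We should therefore expect the measured ratio to track the true relative abundance of plasmid-expressed p21, within ordinary blotting error and without any important systematic bias. The fractional change is the ratio minus one, so a ratio of 0.4 means about a 60% decrease. Whether that reflects reduced synthesis or faster degradation is a separate question.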